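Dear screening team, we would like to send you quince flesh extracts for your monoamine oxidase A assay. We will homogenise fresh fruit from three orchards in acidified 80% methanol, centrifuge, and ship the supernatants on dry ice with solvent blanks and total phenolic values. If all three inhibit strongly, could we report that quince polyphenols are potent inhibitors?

That wording would hand the entire blank-subtracted signal to one constituent. A blank removes only what it contains, so anything else that travels with the sample inflates the claim. X-ray estimates of metal bound to peptide aggregates can run high in a similar way, probably because the aggregates hold extra salt that a matched solution doesn't cancel.

In your samples, we would suspect protein. Apple flesh prepared this way retains substantial thaumatin-like protein, and its protein fraction inhibits this very enzyme. We don't know whether quince does likewise. If so, all three orchards could overstate the polyphenols' role, so for now you could claim only active extracts.

Please run the equivalent of 20–35 mg of flesh on a reducing 15% SDS gel beside sample buffer, and stain with Coomassie. Apple gives a band near 33 kDa, though quince may differ. If you see protein, separate it by non-denaturing gel filtration, collecting beyond one column volume. Then send us the crude extract, protein fraction, column buffer and gel-checked polyphenol pools with new phenolic values. Activity in those pools would support your claim.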